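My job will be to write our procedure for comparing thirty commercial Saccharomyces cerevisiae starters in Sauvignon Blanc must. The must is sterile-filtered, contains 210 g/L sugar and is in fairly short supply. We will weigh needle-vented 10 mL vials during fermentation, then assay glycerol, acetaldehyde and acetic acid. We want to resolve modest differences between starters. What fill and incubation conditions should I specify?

My instinct is to use as little must as possible and keep it swirling for uniformity. But both choices increase the contact between each millilitre and the gas above it. When cells respond to something in that gas, slight differences in transfer between vessels can become differences in metabolism, and mixing ends up making replicates less alike.

In these vials that something is probably oxygen. With shaking, coefficients of variation for acetaldehyde and acetic acid can exceed 25%, enough to bury the differences we want. Nor could I apply a simple correction to the means, because the bias changes direction. Acetic acid tends to fall in a shaken 5 mL, yet in a shaken 3 mL it can climb, with acetaldehyde, far beyond the range of wine. Average weight-loss curves would give no warning.

I'll therefore specify 5 mL of must, unshaken, which has the best repeatability of the arrangements tested. Smaller static fills are untested, so I won't economise there. Each vial gets 2 × 10⁶ viable cells/mL, a tight cap and a 26G needle, and stands at 24 °C, with two or three weighings daily.

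Not every lab sees the same thing, so the procedure will open with a pilot of four starters in six replicates, with and without shaking. I'll adopt static incubation if its summed coefficients of variation are lower for kinetics and metabolites, and that for total CO2 loss is below about 3%.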